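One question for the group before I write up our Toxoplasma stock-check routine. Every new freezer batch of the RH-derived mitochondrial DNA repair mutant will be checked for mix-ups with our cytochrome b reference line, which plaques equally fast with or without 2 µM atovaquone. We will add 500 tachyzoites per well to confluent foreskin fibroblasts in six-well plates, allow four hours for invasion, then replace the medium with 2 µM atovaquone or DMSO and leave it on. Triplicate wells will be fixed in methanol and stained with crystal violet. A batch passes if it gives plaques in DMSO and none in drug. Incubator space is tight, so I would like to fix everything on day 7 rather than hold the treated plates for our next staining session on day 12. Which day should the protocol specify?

Let's start with what an empty drug well on day 7 could hide. Resistant parasites often grow more slowly under drug, and then we could see plaques in DMSO while those in atovaquone were still too small to score. But the line we are looking for plaques equally fast in both. If a vial really holds that line and its DMSO plaques are visible, its drug plaques should be visible too. The same holds for a partial mix-up, provided the reference makes readable plaques in a week, as RH-type lines normally do.

Could the treated wells be disadvantaged in some other way? Both sets get the same inoculum, four drug-free hours to invade and the same medium change, so establishment is matched. If the atovaquone lost potency, we would get unwanted plaques and reject a good batch, which would not let a mix-up through. And if the repair mutant grows poorly, empty DMSO wells prevent a pass, so that problem would also show itself.

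Now we can ask what five more days would add. Atovaquone can suppress sensitive parasites without clearing them, so survivors might eventually make small foci. A mitochondrial repair defect might also make new cytochrome b mutations more likely. We don't know that either would happen, but neither would tell us that stocks had been mixed, and both could fail a correct batch. We would also be comparing older drug wells with day 7 controls, or holding controls until their plaques merged. Late growth would matter if we were measuring the emergence of resistance, which this routine does not ask.

Would waiting at least reveal a rarer contaminant? That limit is set by the 1,500 parasites across the three drug wells and the fraction that are viable. A reference parasite that establishes should already have made its plaque, and extra time cannot reveal one we never plated.

So we can be confident in the shorter schedule. Specify day 7 for both the DMSO and atovaquone wells, with the pass criterion as written.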